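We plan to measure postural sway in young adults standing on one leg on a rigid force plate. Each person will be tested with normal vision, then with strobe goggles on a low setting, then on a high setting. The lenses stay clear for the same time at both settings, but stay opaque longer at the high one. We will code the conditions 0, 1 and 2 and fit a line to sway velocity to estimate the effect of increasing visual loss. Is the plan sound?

Each sway value arises while the lenses cycle between a clear phase of c seconds and an opaque phase of p seconds. One cycle lasts c + p, so the occluded fraction is D = p / (c + p), and the frequency is f = 1 / (c + p) hertz.

Since 1 − D = c / (c + p), it follows that f = (1 − D) / c. With c fixed, every rise in occlusion slows the flicker. For c = 0.1, raising p from 0.1 to 0.47 takes you from 50% at 5 Hz to 82.5% at 1.75 Hz. No difference between settings can be credited to occlusion alone.

Your line also assumes that the second step adds as much sway as the first. In this stance, the higher setting can fail to add any. Suppose normal vision gives velocity V and both settings give 1.5V. The fitted slope is still positive, at 0.25V per step, and suggests a gradient although the settings are equally difficult.

Why this happens is unknown. Fast flicker may be destabilizing, extra occlusion may remove little useful information, or practice may help with the second setting. Your fixed order cannot separate practice from setting.

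The design therefore needs these steps.

1. Report D and f for each setting.
2. Pilot both settings in both orders, where safe, alongside eyes-open and eyes-closed trials.
3. Calculate each person's change as 100 × (strobe velocity − normal velocity) / normal velocity, and compare settings as categories. Count failed trials, since discarding them may hide the worst sway.
4. If whichever comes first is worse, add familiarization. If the high setting is otherwise no harder, try milder settings or flicker-free dimming, though neither is a proven fix.

Drop the line and counterbalance the main experiment. Call the settings graded only if the high one is reliably harder in both orders.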